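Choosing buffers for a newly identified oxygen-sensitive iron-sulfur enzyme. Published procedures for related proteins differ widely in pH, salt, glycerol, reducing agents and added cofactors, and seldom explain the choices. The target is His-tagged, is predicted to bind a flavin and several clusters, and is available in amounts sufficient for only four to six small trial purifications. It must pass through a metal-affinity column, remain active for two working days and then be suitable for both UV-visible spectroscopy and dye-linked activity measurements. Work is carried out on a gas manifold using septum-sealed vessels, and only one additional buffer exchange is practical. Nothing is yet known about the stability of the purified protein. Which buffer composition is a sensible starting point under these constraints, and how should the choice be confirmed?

Start with 50 mM HEPES, pH 7.5, 150 mM NaCl and 10% glycerol as the final buffer, without reductant or free flavin. Move the pH if it lies within about one unit of the predicted pI. For the affinity step, use 300 mM NaCl, with imidazole at 10 mM for loading, 20 to 30 mM for washing and 250 mM for elution.

Include 0.5 mM TCEP during purification to protect cysteines, and 10 µM FAD or FMN at lysis to limit flavin loss (both if the type is unknown). Avoid EDTA, and omit dithionite initially because it can reduce the column metal, absorbs near 315 nm and reduces assay dyes. TCEP also reduces some dyes, so use the single exchange to remove it, along with imidazole and free flavin, on a desalting column immediately after elution.

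Sparge buffers with argon for 30 to 60 minutes, flush both columns with ten volumes, and transfer by cannula or gastight syringe under slight positive pressure.

To confirm the choice, divide the first preparation among sealed glass vials at 4 °C and change one thing in each:

- Keep one unaltered as the reference.
- Add 1 mM DTT to one and 1 mM fresh dithionite to another, to test the need for reductant.
- Add 10 µM flavin to test for cofactor loss.
- Raise NaCl to 300 mM to test solubility.
- Shift the pH to about 7 and 8 with concentrated buffer.

Assay at 0, 24 and 48 hours against matching enzyme-free blanks. In the reference, follow absorbance at 400 to 450 nm relative to 280 nm. Fading suggests cluster loss or reduction, while a rising baseline indicates aggregation. Retaining about 80% of activity with a stable spectrum is a reasonable pass.

Use two further purifications to reproduce the best condition, measuring iron and flavin content, and reserve the rest. If only dithionite preserves activity, check for leaks, then include it throughout with a reductant-tolerant resin and remove it at the exchange just before measurement. If nothing lasts two days, freeze single-use aliquots in liquid nitrogen.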